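A genomicist would naturally assume that more reads mean more copies of a chromosome. Yet I read that Hi-C, which captures DNA segments lying close together, gives the inactive X more than its share, possibly because of how it folds. Cells with unusual folding can appear to have gained a chromosome.

Birdsong researchers have similar trouble when they locate hearing areas by staining for an activity-induced gene. Birds that hear song also tend to hop, which induces the gene in further areas and inflates the map. The mechanisms are unrelated, but each comparison carries along an extra difference that the instrument registers.

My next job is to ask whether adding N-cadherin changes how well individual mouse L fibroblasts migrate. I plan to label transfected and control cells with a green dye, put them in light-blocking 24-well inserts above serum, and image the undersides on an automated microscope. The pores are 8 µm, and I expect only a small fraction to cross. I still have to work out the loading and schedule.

What extra difference comes along with my comparison? Cadherin makes these cells stick together, and that could enter my count much as hopping enters the brain map. If I load heavily and wait, the transfectants may tether one another on top, and I would call them slow even if they were quicker alone. L1CAM can give that sort of reversal in prostate cancer cells, probably through adhesion. For fibroblasts I can only suspect it.

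My equivalent of studying still birds is studying solitary cells, so I'll seed about 2 × 10⁴ per insert and stop early. I'll pilot both lines at 4, 8 and 16 hours, staying below their doubling time, and image the tops too, choosing the first countable time with mostly single cells. Inserts with 2 × 10⁵ will run on the same schedule. If density moves the transfectant-to-control ratio, I'll report both and rely on the sparse one for individual migration.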